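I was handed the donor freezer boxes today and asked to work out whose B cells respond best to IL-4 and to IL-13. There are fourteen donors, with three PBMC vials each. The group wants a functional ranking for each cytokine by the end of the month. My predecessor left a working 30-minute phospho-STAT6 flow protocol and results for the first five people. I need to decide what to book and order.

I should rank on CD23 gained after a day and run the inherited assay on a side aliquot. Simply finishing the phosphorylation series could flatter donors rich in IL-13Rα1-LOR1a. That receptor variant has a shortened tail and still activates STAT6, yet it interferes with the gene response my group cares about.

So I need a negative selection kit, a viability dye, and CD19 and CD23 antibodies. Each donor's B cells get three conditions: medium, IL-4 and IL-13, with cytokines initially at 20 ng/mL. At 24 hours I'll take percent CD23-positive among live B cells and subtract the medium well's value. I can't borrow a day-zero baseline, since CD23 falls on its own in culture.

First I'll pilot several doses at 24 and 48 hours. If IL-4 makes nearly everything positive, I'll use less or switch to background-subtracted median fluorescence.

The evidence is thin, particularly for IL-4, which can bypass this receptor through the common gamma chain. I'll compare CD23 with pSTAT6 separately for each cytokine and save vials to retest the extremes.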